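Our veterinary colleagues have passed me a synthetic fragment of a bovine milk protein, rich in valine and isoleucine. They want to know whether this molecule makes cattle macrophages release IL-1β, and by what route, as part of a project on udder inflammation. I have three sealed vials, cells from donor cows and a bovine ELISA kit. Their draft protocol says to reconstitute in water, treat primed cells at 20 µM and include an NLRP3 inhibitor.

That composition makes me want the mean hydropathy first. If GRAVY is strongly positive, water may give me a suspension. Synthetic candidalysin can behave that way, with microparticles hiding much of its activity and apparently provoking NLRP3 when engulfed. I might call this fragment a weak inflammasome agonist simply because it never dissolved.

The decisive step comes when I open the vial, since later heating or a splash of DMSO may not undo clumping. I will add neat DMSO directly to make 1 mM. The microlitres needed are 1,000,000 times the net milligrams, divided by molecular weight. A second vial can go into water for comparison.

Next I will make hundredfold concentrates in DMSO, dilute them 1:50 in serum-free medium, and pipette 50 µL onto 50 µL per well. Controls get the same 1% DMSO, and I must confirm that bovine cells tolerate it.

My pilot will span 0.1–10 µM for three hours on primed cells, with LDH alongside IL-1β. Around 1 µM and below suits candidalysin, but I need this fragment's own rising range, because toxicity can lower cytokine output.

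Before interpreting anything, I will search the working dilutions for microparticles at 200×, next to vehicle and a soluble peptide. Even a clean field leaves nanoparticles possible. I will also spin 100 µL of each stock for five minutes at 100 × g, collect the upper 80 µL, and bring the rest back to 100 µL in its own solvent. Testing equal volumes against unspun stock will show whether activity sinks with the solids.

Then comes 2 µM MCC950 for an hour before stimulation, with nigericin as its control, and a blot for mature 17-kDa IL-1β. If only the particulate preparation needs NLRP3, I will suspect an artefact.

The precedent is one peptide in a human cell line, and other labs report mixed results. These checks have to establish whether it applies to cattle.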